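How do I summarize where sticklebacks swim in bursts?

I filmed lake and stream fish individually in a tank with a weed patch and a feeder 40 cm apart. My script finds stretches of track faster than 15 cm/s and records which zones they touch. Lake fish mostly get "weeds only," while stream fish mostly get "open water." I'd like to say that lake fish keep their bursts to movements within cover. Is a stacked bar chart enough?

Check the routes first. Your script keeps only the fast frames, so a fish that kicks off in the weeds and glides to the feeder can score "weeds only." Both populations might make that trip and simply accelerate at different points.

Add about 1 s of track before and after every burst, then reclassify it as weeds, feeder, both or neither. That margin may not suit fish, so confirm on video that it captures the glide. Chart both classifications, and claim that lake fish stay in cover only if their longer paths do.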